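When an inhibitor reaches two processes that feed one readout, both effects get booked to the target on its label.

The peptide GsMTx-4 is used to measure how much force-sensitive channels contribute to blood clots. It also inhibits P2X1, an ATP receptor that helps clots grow, so the channels can receive excess credit. Blocking P2X1 in both groups removes it from the comparison.

DAPT is used to test whether a response needs Notch signalling. In endothelial cells stimulated through the channel Piezo1, it can also reduce calcium entry, by an unknown route. Notch may then be credited with effects of calcium, so calcium-sparing interventions are needed as corroboration.

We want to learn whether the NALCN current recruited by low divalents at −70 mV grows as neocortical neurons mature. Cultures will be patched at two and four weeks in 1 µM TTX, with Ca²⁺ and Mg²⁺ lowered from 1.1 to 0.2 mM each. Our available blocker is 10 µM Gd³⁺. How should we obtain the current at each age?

Again, one drug must identify one contributor to a shared signal.

| Blocker | Target | Also reduced | Target appears |
|---|---|---|---|
| GsMTx-4 | Force-sensitive channels | P2X1 activity | Too important |
| DAPT | Notch | Calcium entry | Too important |
| Gd³⁺ | Inward NALCN current | Probably an outward current recruited by low divalents | Too small |

The last error is reversed because the currents oppose each other. A change in the outward current with age could even pass for a change in NALCN. Being unidentified, it has no known selective blocker, but it appears minimal near −100 mV.

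At each age, step from −100 to −50 mV without leak subtraction. Calculate D, the low-divalent response without Gd³⁺ minus that with it. Check that D/V plateaus at the negative end, and take 0.7 × D(−100) for rest, assuming reversal at 0 mV. Report this as approximate and not an upper bound, since hyperpolarization can lower NALCN conductance in cell lines, which would leave the scaled value too low.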